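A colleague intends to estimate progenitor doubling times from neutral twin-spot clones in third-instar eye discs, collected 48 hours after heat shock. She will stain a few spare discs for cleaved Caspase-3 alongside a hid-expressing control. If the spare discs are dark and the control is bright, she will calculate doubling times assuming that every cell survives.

Her control cannot establish sensitivity to baseline death, which Caspase-3 can miss. Overlooked losses would inflate her doubling times. Cleaved Dcp-1 can uncover a band just anterior to the furrow, though the evidence for its advantage is qualitative and labs disagree about seeing the band. She should stain her own normal discs for Dcp-1 at 1:200, measure the positive anterior fraction at a fixed threshold, and check that reaper/hid/grim knockdown nearly erases it. If both markers stay blank, she should try TUNEL. If the band is confirmed, she should allow for cell loss.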